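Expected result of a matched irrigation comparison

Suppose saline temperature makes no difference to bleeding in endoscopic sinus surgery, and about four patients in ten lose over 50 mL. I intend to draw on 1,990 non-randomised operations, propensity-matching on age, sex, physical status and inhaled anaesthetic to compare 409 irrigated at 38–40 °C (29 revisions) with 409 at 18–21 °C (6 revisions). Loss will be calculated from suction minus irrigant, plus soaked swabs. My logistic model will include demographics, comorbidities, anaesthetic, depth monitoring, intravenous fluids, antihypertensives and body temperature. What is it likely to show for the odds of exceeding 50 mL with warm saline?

If temperature has no effect and the groups are otherwise comparable, about 40% of each will exceed 50 mL, or roughly 164 of 409 patients. Those counts give a standard error for the log odds ratio of about 0.14, so chance alone will usually put the estimate somewhere between 0.76 and 1.32.

Revision surgery is worth sizing up, because it appears in neither the matching nor the model, and scarred, previously operated sinuses may bleed more. Revisions make up 7.1% of the warm group and 1.5% of the cooler group. That is nearly a fivefold ratio, but the bias depends on the absolute difference, which is only 23 patients, or 5.6 percentage points.

Suppose, as a rough illustration, that 60% of revisions exceed 50 mL, against 40% of first operations. The extra revisions would add four or five events to the warm group, raising its rate by about one percentage point and moving the odds ratio from 1.00 to about 1.05. Even a rate of 80% in revisions would move it only to about 1.10. Both shifts are smaller than one standard error, so the imbalance is too small to change the expected conclusion.

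With around 330 events in total, the model can reasonably support your covariates. Adjustment may move the estimate a little and widen its interval slightly.

The model is therefore likely to show an adjusted odds ratio close to 1, with a 95% confidence interval that includes 1, running from roughly 0.75 to 1.35 if the estimate falls at the null. You should expect no significant difference in the odds of losing more than 50 mL with warm saline.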